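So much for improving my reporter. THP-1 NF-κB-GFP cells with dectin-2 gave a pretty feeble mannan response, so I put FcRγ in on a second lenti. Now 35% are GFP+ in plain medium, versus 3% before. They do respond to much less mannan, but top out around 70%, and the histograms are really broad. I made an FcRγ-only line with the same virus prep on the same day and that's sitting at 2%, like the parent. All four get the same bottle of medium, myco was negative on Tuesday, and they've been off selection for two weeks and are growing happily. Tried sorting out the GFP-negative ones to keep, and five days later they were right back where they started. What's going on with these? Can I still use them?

Most likely, extra FcRγ has made dectin-2 sensitive enough to respond to mannose-rich glycans on the cells themselves, or possibly in serum. Your controls argue against FcRγ alone or general contamination, though they don't prove binding. The rebound fits continuing stimulation, so another GFP-only sort won't help, but the line is probably salvageable.

1. Test recognition first. Grow cells in 25 mM mannose (competitor), 25 mM galactose (control) or plain medium for 48 hours so GFP can fade, then read after a 16-hour mock stimulation in the same media. A drop with mannose alone supports recognition, provided TNF responses are spared. An EPN-to-QPD binding mutant at matched surface expression can settle an unclear result.
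2. Compare sparse and dense cultures, and your FBS against another lot or serum-free medium, for three days. Keep whichever condition is quietest.
3. High expressers may also signal through receptor crowding. Stain dectin-2 and plot it against GFP. If they rise together, sort low and intermediate bins and clone from those, though even clones can give broad histograms.

Rest sorted cells for at least a week, since antibody can trigger the receptor. Screen 20 to 30 clones with a mannan titration, choose on fold induction and histogram separation, and freeze early. A more sensitive line can be noisier and distinguish doses less well. Include TNF, because a similar 70% ceiling would suggest some cells have a silent reporter. If every clone is noisy, redo FcRγ at an MOI around 0.3 with a weaker promoter.

Meanwhile, the pool will do for rough ligand screens alongside the FcRγ-only line, but I wouldn't use it for potency comparisons.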